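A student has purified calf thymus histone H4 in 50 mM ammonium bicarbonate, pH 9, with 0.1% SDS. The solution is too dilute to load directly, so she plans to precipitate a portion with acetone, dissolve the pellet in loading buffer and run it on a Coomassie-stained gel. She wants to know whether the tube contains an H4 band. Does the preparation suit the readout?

Go ahead with acetone, as the way a band forms will show. A visible band requires that enough protein reaches the pellet and then migrates at about the expected size. Acetone precipitation from basic detergent buffer does recover H4. Its drawbacks, on sparse evidence, are undetectable H1 and +98 Da satellites, which matter when mixed histones go to intact mass spectrometry. Here H1 is not sought, and 98 Da is under 1% of H4's mass, too little to affect a presence check on a gel. Precipitate as planned and look for the band.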